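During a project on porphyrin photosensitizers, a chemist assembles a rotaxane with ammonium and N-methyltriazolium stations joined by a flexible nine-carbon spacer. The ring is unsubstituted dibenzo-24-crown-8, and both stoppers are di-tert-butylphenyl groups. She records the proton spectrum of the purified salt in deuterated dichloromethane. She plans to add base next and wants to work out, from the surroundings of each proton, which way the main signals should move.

An observed shift is an average over rapidly interconverting conformations, so a prediction follows from comparing each proton's neighbors before and after switching. For the N-methyl group, with downfield taken as positive, we can write:

Δδ ≈ shielding lost − shielding gained.

The first term becomes important when the crown carries a flexibly tethered porphyrin. The protonated dication then probably folds so that the porphyrin shields the vacant triazolium. Shuttling disrupts the contact, giving a net change of roughly +0.6 ppm. Here the crown is unsubstituted and the molecule contains no porphyrin, so the usual reasoning applies.

1. Begin with the protonated state. The crown binds the ammonium more strongly than the triazolium and sits there. Even if the spacer bends, there is no porphyrin to cover the methyl, so the first term is negligible.

2. Remove the proton. The resulting amine binds the crown weakly, and the ring moves to the triazolium, which is still charged.

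3. Evaluate the second term. The crown's benzene rings now lie near the methyl and shield it. Thus Δδ is negative, and the N–CH₃ signal should move upfield. Its approximate size can be borrowed from similar undecorated shuttles in the same solvent.

4. Consider the other protons at the new station. The triazolium C–H and its adjacent CH₂ form hydrogen bonds to the crown oxygens, so both should move downfield.

5. Consider the station left behind. The CH₂ groups flanking the nitrogen lose both the neighboring positive charge and their contacts with the crown, so they should move upfield.

6. Compare these predictions with the spectrum after base addition, and then add acid to confirm that the original signals return.

The chemist can therefore use the ordinary extended drawing and expect an upfield methyl shift. Agreement among these signals establishes shuttling, and this assignment needs no conformer search.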